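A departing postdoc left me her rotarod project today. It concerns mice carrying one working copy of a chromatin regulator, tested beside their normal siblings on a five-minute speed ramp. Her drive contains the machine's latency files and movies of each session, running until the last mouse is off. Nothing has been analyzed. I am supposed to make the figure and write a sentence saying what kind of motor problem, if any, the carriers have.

My sentence depends on when the genotypes part ways. From each movie I need the first complete clinging turn, the finish time and the turn count. Time before that turn is walking, as is any trial without turns, and I will plot the rest separately.

A walking deficit would be consistent with incoordination. If walking matches within tight confidence limits but carriers turn less and drop sooner, I should suspect grip or motivation. Fall latency alone would tempt me to call that clumsiness, while truncating at the first turn could make the phenotype vanish.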